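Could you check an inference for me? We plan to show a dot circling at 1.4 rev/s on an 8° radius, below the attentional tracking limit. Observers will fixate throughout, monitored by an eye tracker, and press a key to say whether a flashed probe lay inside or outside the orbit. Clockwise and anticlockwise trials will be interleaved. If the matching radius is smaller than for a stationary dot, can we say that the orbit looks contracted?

A bias peculiar to one direction of rotation is covered by your interleaving.

Choosing a speed from attention's limit can mislead when the answer is delivered by a movement that fails sooner. Saccades aimed at a dot like yours, moving at 70°/s, cover only about two thirds of the radius, so landing-point studies need a ceiling near 20°/s. But that problem requires a saccade to supply the position, and your observers keep their eyes still and press a key.

So yes, a reliably smaller match would support contraction relative to the probe. Keep 1.4 rev/s, fit the psychometric functions as usual, and compare the moving and stationary matches.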